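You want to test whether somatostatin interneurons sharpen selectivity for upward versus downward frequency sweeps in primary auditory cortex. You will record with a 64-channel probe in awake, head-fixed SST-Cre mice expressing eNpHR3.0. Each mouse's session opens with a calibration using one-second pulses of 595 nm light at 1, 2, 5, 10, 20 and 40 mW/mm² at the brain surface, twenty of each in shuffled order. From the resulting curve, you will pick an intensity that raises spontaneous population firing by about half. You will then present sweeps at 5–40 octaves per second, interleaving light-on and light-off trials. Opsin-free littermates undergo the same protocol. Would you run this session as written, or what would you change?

Suppose sweep selectivity falls when the light comes on. Before crediting somatostatin cells, consider that orange light can warm tissue or be seen by the mouse. The opsin-free littermates address both. Arousal and electrode drift can also alter responses, but interleaving spreads those slow changes across both trial types.

Interleaving cannot protect you from something that changes the cortex before the first sweep, however, so look closely at the calibration. Somatostatin cells help restrain recurrent excitation. You want to loosen that restraint modestly, yet the shuffled series delivers every intensity, however little light proves necessary. That includes forty full seconds at 20 or 40 mW/mm². In a mouse with strong expression, such pulses could release synchronised, seizure-like discharges, and repeating them could leave excitability and tuning altered well after the light goes off, though results with bright light differ between labs.

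Would your controls reveal this? The littermates experience no disinhibition, so they would look normal. Light-off trials would come from the same altered cortex as light-on trials, and you have no earlier sweep responses for comparison. Blunted selectivity could hide a real contribution, while an unusually excitable network could exaggerate one. Bursts and their aftermath could also distort the very curve used to choose the intensity.

Shuffling normally protects against order effects, but here you only need to find one modest operating point. Intensities above it add risk without helping the sweep experiment. The target itself, a rise of about half, is reasonable, and choosing it for each mouse sensibly accommodates differences in expression.

Change the calibration to ascend from 1 mW/mm², stopping once firing rises by about half, and give littermates matched exposures. Watch the field potential, and end and exclude any session showing seizure-like discharges. Keep the sweep trials as planned. Lasting disruption from the brightest pulses is a credible risk, far from certain, and cheap to avoid.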